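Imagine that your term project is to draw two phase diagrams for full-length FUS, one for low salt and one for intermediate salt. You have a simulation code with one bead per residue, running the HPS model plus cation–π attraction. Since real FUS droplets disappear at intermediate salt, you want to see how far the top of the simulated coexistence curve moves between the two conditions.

Each pair of points on those curves comes from letting a dense slab of chains equilibrate with a dilute phase. As you warm the box, the two densities approach each other, and you extrapolate to the critical temperature where they meet. Salt ordinarily enters this calculation through just one piece of the energy, the screened Coulomb term.

Now, how much does that piece matter for FUS in this model? Switch it off, and you cannot statistically distinguish the new critical temperature from the old. Double it, and very little happens. Your salt control is attached to something the phase boundary scarcely feels.

So, before anything else, multiply the Coulomb energy by four and call that low salt. Don't touch the screening length or the other attractions. The top of your curve will climb by about 4%. We choose four because it produces a useful response, and whether real electrostatics are that strong is unproven.

For your project, then, draw the low-salt diagram with a multiplier of four, and use a multiplier of two as your qualitative stand-in for intermediate salt.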